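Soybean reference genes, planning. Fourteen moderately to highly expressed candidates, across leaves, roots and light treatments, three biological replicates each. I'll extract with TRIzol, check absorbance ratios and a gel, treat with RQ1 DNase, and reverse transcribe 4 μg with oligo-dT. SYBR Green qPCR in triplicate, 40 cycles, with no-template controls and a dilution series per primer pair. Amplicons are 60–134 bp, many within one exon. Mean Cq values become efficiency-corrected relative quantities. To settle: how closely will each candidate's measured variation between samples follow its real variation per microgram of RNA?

Let's ask what besides transcript abundance could move a Cq. Amplicons within one exon will also amplify genomic DNA, and no-template controls won't reveal that. But TRIzol removes most DNA, DNase removes most of the remainder, and our transcripts are abundant. To shift Cq by even 0.15 cycle, DNA would need to supply about a tenth of the signal. We'd roughly expect it to trail the cDNA by ten cycles or more, contributing around 0.1%. A few no-RT reactions would confirm that.

Next, reverse transcription yield can vary between samples, particularly if roots and leaves carry different contaminants. Our purity and integrity checks limit this, and 4 μg is within the range of many standard reactions. What remains would tend to move all fourteen candidates together, probably by a few tenths of a cycle. Tissue differences in the mRNA share of total RNA are part of the real variation per microgram.

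So measured variation should follow real variation closely, to roughly 0.2–0.5 cycle, or 15–40%, per sample. We should readily see twofold differences and separate stable from unstable candidates, although the very steadiest may be too close to rank. The plan can go ahead as written.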